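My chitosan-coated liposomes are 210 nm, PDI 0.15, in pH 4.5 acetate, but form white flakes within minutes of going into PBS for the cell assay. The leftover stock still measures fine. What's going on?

Your chitosan is almost certainly coming out of solution. Its pKa is around 6.5, so at pH 7.4 it loses most of the charge that keeps it soluble and the vesicles apart. PBS makes this worse because salt screens the remaining charge and phosphate binds the amines. Any free chitosan adds to the flakes.

To separate these effects, dilute a little stock into 10 mM HEPES at pH 7.4 and into your acetate with 150 mM NaCl. Flakes in HEPES implicate pH, while clumping in acetate implicates salt.

I'd try the fixes in this order:

- Remove free chitosan by pelleting and gently resuspending in acetate. This reduces flaking, though the coated vesicles may still aggregate.
- For exposures of an hour or two, use HBSS with 10 to 25 mM MES at pH 6.0 to 6.5. Caco-2 cells tolerate this well, but include a buffer control at the same pH.
- If you need pH 7.4, or salt alone causes clumping, recoat with trimethyl chitosan for permanent charge or PEGylated chitosan for better salt tolerance.

Add the liposomes to the buffer with mixing just before dosing, and check the final pH, since acetate carries over. Before using more cells, confirm that size holds for the full incubation at 37 °C, because aggregates settle onto cells and can look like excellent uptake.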